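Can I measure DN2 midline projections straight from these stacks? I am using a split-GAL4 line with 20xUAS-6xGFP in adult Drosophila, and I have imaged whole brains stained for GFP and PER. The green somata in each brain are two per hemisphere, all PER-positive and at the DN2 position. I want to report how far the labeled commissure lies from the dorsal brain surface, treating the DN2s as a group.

A hasty answer would have you discard fibers near other clock neurons' territories, which here would throw away real DN2 signal. You can measure directly.

Sorting fibers by elimination is needed when other cells share the label. That can happen when a broad driver is narrowed with GAL80 and whole groups escape repression, as s-LNvs and DN1as do in Clk206-GAL4 with cry-GAL80. Your line does not depend on that repression, and, decisively, your counterstained whole brains contain only DN2 somata.

Check the voxel calibration and orient each stack the same way. Follow the fibers from the somata to the midline through individual sections. At the crossing, measure from the center of the labeled bundle to the dorsal surface, using the same definition of that surface throughout. Record one value per brain and report the average and spread. Mark any brain where the fiber fades before the crossing as unmeasurable.

Because you want a group measurement, you do not need to separate one DN2's fiber from another's.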